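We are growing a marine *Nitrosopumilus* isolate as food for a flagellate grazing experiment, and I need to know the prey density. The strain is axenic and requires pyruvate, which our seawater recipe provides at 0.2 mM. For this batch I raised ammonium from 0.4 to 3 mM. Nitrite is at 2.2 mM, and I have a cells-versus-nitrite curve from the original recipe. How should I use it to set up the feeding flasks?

Set prey density from a direct count, since that curve may promise cells you do not have. Pyruvate is depleted as it removes peroxide, and an undersupplied culture can keep releasing nitrite after it stops multiplying.

Provide at least half as much pyruvate as ammonium, mole for mole. For your batch, add 1.3 mM to reach 1.5 mM overall. This guideline is borrowed from sparse evidence in *Nitrososphaera viennensis*, so count before and after supplementing to see whether your strain responds. Then wash the cells and count the suspension you will feed.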